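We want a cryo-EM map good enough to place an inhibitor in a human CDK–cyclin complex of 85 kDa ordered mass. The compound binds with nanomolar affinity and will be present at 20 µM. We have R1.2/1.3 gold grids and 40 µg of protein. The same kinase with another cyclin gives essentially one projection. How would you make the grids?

Occupancy shouldn't trouble you, with inhibitor in excess and so far above its dissociation constant.

What concerns me is relying on chance for different views when a near relative supplies just one. Particles in a thin layer can all settle alike, probably with one face against the air–water interface, which leaves one direction badly resolved. Your inhibitor could become a streak that fits several poses.

For small CDK–cyclin complexes, a lysine-rich additive can permit maps near 2.3 Å from dilute protein, though the evidence is still thin. Dilute to 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. On ice, add inhibitor and 200 µM of the 21-residue peptide resembling cyclin B1's amino terminus, reserving a peptide-free control. Apply 4 µL to plasma-cleaned grids at 5 °C and 100% humidity, blot for 1–2 seconds and plunge. Before collecting in earnest, compare 3D refinements from at least 500 movies, and require broad angular coverage and unstreaked density.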